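When a process is already past its optimum, the instinct to push harder deepens the failure. Bacteria used to deliver gene-editing DNA provide an example. Standard vectors lack the gene that limits repeated mating, so surplus donors can kill recipients. Adding still more can then produce fewer edited cells, and only counting those cells at several donor ratios reveals the peak.

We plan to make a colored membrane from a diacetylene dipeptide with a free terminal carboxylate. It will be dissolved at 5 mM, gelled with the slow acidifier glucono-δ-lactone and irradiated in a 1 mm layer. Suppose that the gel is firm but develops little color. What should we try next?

More acidifier would be the equivalent of more donors, and could reduce the polymer further while making the monomer seem useless. Unlike the bacterial case, there is no protective component to restore, so we must vary the drive itself.

Removing charge can hinder diacetylene polymerization, probably by favoring an unsuitable packing. One glutamate-bearing peptide amphiphile reacts best as a pourable liquid at pH 7, although this dipeptide may differ. Omit the acidifier and begin at pH 7 without added salt. Irradiate samples at pH 5, 7 and 9 beside the original gel, compare absorbance integrated from 400 to 700 nm, and refine around the strongest.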